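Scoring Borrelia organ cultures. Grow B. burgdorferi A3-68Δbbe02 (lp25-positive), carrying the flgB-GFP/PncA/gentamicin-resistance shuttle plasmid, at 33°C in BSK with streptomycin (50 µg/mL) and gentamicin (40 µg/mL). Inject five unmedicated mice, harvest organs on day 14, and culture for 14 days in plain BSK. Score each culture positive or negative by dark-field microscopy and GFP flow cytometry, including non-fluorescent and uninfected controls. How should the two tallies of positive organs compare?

Dark-field microscopy detects any spirochaetes that grow out, whereas GFP flow cytometry detects only those still carrying and expressing the reporter. The main question is therefore whether the shuttle plasmid survives four weeks without gentamicin. PncA would enforce its retention in mice if the strain lacked lp25, but this strain retains lp25 and its native pncA. The shuttle copy is redundant, so cells that lose it can remain infectious and grow in plain BSK.

The loss would have to be extensive to change an organ's score, however. A grown culture contains roughly millions of spirochaetes per millilitre or more, and even a fluorescent minority of a few percent should stand clear of the non-fluorescent control. A false negative requires nearly complete loss, most plausibly when an organ is colonised, or its culture founded, by a few cells that all lack the plasmid. That could happen occasionally, but the inoculum is selected up to injection, Borrelia shuttle vectors generally persist reasonably well over this interval, and GFP is unlikely to cost enough for plasmid-free cells to take over routinely. Mixed cultures are more likely than wholly dark ones.

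Weak expression or tissue autofluorescence could also confuse scoring. Neither should matter much here, because flgB is constitutive, outgrowth supplies abundant bacteria, and the two controls establish the bacterial and tissue backgrounds.

The two tallies should therefore be the same or very close, with GFP perhaps missing an occasional dark-field-positive organ. Agreement would not show that every bacterium retained the plasmid, since the fluorescent fraction can fall while the culture still scores positive. Any culture with motile spirochaetes but no GFP should count as infected, and PCR for the shuttle plasmid would distinguish plasmid loss from failed fluorescence.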